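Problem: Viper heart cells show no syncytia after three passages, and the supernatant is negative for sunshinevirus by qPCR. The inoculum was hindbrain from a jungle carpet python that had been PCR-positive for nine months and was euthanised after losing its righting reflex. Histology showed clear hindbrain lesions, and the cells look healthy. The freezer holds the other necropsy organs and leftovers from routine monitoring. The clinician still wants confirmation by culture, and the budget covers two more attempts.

Blank cultures like these arise when the specimen is chosen by where the damage is. Months into infection, python brain commonly has lesions yet yields no virus, while oral and cloacal shedding continues. Immune-mediated injury might explain this, but that is untested. Change the specimen before paying for more brain cultures.

1. Retrieve every frozen oral-cloacal swab taken in life, including the earliest, and compare their qPCR loads. Take the highest, since there is no established cutoff and the last swab may be weak.
2. Vortex and clarify its fluid, filter it at 0.45 µm, and inoculate cells in medium containing antibacterial and antifungal agents.
3. Use the other attempt for liver and kidney, pooled, homogenised and clarified. Lung is a poor substitute even if it has inclusions.
4. Passage roughly weekly beside samples from uninfected snakes, watch for syncytia, and test the supernatant by qPCR.

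If neither grows virus, request a further attempt with another strong swab. Do not report the python as uninfected because its tissues were negative in culture.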